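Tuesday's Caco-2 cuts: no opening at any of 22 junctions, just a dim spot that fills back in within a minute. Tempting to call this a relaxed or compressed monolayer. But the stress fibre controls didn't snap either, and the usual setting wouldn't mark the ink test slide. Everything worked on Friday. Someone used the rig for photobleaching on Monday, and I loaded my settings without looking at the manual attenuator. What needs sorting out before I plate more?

My best bet is that the manual attenuator was left turned down after Monday's photobleaching, so you bleached the junctions without cutting them. A dim spot that refills within a minute looks like fluorescence recovery, and the failed stress fibre and ink controls point to the rig. Tuesday's data say nothing about monolayer tension.

Work through these in order, testing on the ink slide after each change.

1. Check the attenuator and any neutral density filters. Loading software settings won't reset them. Note their positions, ask Monday's user what they changed, and restore Friday's setup. If the usual setting marks the ink again, you have probably solved it.
2. Check the rest of the selected light path. Photobleaching may have left a different laser, dichroic, shutter or beam expander setting in place. Confirm the objective and immersion medium too.
3. Check focus and targeting. Fire at several heights just above and below the ink. Marks only when defocused suggest an axial offset, while displaced marks mean the targeting needs recalibrating.
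4. If it still won't mark, ask the rig manager to measure power and check pulsing and alignment. Avoid compensating with maximum software power, which could give a damaging dose once the fault is cleared.

Once the ink marks normally, use a spare dish to confirm that stress fibres snap and retract, then try five or so Caco-2 junctions. Ink is easier to mark than cells are to cut, so you need both checks. Look for a persistent break with separating ends, and use the lowest power that gives this reliably. If controls cut but junctions only bleach, refocus on the apical junction and raise the power in small steps. Low tension becomes worth considering only when demonstrably severed junctions fail to recoil.

Log the 22 attempts as technical failures and keep your plating protocol unchanged. Add the attenuator position and an ink test to your startup checklist.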